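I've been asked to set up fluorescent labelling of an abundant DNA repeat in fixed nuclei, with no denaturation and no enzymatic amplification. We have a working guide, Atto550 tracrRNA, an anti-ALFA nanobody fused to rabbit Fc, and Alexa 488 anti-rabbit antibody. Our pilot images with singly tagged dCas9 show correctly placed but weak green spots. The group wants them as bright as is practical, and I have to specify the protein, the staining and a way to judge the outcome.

My instinct is to add only a few tags to protect dCas9, but that would be expensive here. With two antibody layers, three adjacent tags do no better than one, and brightness then roughly doubles with each doubling up to twelve. Three per end would leave me with about half of what six per end offers. Twelve per end overshoots, giving poorer labelling and more background.

So I'll order six ALFA tags, dCas9, six more tags and a histidine tag, in that order from the N terminus. Splitting the copies between the ends helps a little. I'll separate them with five-residue glycine-serine linkers to follow the known design, without expecting any extra light from the linkers.

At the bench, I'll bind the ribonucleoprotein containing the red tracrRNA, then wash, post-fix and block as for standard CRISPR-FISH. The nanobody-Fc minibody goes on at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. After three five-minute PBS washes, the secondary goes on at 1:100 for one hour at 37°C. Then I'll wash again, dehydrate, air-dry and mount with DAPI. Those dilutions may not be optimal, so I need a titration against slides without guide.

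How will I know it worked? First, the green and red spots must overlap. Then I'll run the pilot protein and the new one at the same concentration and measure 25 to 50 nuclei for each. My score is (green foci − green background) / (red foci − red background), with background read from spot-free parts of the nucleus. Dividing by red evens out slide differences but could conceal weak DNA binding, so I'll also record raw brightness and background.

I should tell the group that the evidence covers just one plant centromere repeat. Totals between twelve and twenty-four tags and longer linkers are untested, and I can promise nothing for single-copy targets or living cells.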